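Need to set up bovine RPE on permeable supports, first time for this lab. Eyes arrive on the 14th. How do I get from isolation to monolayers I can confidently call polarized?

Keep the eyes on ice and process them within hours. Disinfect with povidone-iodine, remove the anterior segment, vitreous and retina, then incubate the eyecups with 0.25% trypsin-EDTA for 30 to 60 minutes at 37°C. Pipette the RPE off gently, since scraping releases choroidal fibroblasts, and wash in serum-containing medium.

Seed about 200,000 cells/cm² on laminin-coated, 0.4 µm polyester inserts in DMEM/F12 with antibiotics and 10% serum. At confluence, reduce serum to 1 to 2%, feeding three times weekly.

Measure TEER weekly, subtracting a coated blank. At four to six weeks, call them polarized if resistance plateaus (roughly 100 to 200 Ω·cm² or above), ZO-1 is continuous and cross-sections show apical ezrin and basolateral BEST1. Greater basal VEGF secretion, using a bovine-reactive ELISA, adds functional support. Collect for about 24 hours, since short collections on coated inserts may look flat or reversed even in polarized cells. If VEGF alone disagrees, trust the staining.

Practise on spare abattoir eyes before the 14th.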